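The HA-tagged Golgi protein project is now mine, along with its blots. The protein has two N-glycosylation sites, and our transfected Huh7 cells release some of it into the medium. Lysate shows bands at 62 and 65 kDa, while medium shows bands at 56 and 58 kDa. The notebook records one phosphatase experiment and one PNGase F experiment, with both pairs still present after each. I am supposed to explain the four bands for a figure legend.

A gap caused by phosphate on an N-glycoprotein may close only when the glycans are removed as well. That means the notebook has not eliminated phosphorylation. Perhaps glycans obscure a small shift, or perhaps the phosphate becomes reachable only after deglycosylation or unfolding. Repeating the old experiment with a control phosphoprotein would merely tell me that the enzyme works.

First, I will collect fresh lysate and conditioned medium, adding protease inhibitors and leaving out phosphatase inhibitors. I will split each into a mock, a phosphatase digest, a PNGase F digest, and a combined digest.

Next, I will heat all eight aliquots in denaturing buffer, cool them, and add NP-40 so that the SDS does not disable the enzymes. The appropriate tubes get PNGase F. After that incubation, every tube gets phosphatase buffer and manganese, and the designated ones get lambda phosphatase. Times and temperatures stay equal throughout.

Then I will run each set together, choosing a gel that separates the lighter, deglycosylated forms. Above all, I must compare the spacing after PNGase F alone with the spacing after both enzymes.

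Each pair gets its own verdict, since their causes may differ. Collapse with PNGase F alone means N-glycans made the difference. Collapse with phosphatase, whether alone or only in combination, means phosphate probably did. Survival through a complete double digest sends me toward cleavage, O-glycosylation, or alternative initiation, although I could still be missing resistant phosphate. Phosphorylation that never alters mobility will be invisible.

Finally, I will measure whether any merged band contains about as much signal as its two predecessors, because losing one form could fool me. Adding phosphatase inhibitors should keep the pair apart. A Phos-tag gel of deglycosylated samples would provide confirmation.

The basis for expecting this effect is thin, so I will assume no outcome. My legend will describe only the tagged construct unless I also test the endogenous protein.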